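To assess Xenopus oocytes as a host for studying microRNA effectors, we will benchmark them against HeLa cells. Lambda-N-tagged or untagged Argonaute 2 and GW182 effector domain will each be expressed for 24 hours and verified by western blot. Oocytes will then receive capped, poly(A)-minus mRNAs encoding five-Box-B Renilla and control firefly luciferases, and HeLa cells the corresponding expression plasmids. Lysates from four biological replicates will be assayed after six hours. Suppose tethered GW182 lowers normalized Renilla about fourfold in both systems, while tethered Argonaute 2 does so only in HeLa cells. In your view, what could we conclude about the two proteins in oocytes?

It helps to follow the reporter through its six hours. In HeLa cells it is continually transcribed, leaves the nucleus with a tail, and meets tethered Argonaute 2, which recruits endogenous GW182 and, through it, CCR4–NOT. It is then repressed, deadenylated and degraded. In the oocyte it arrives all at once, tailless, among effectors that have had a day to accumulate. The cell stays arrested and has little decapping activity, so the RNA should persist and be translated modestly until lysis.

Could the missing tail hide Argonaute's activity? It does remove the part of silencing that depends on deadenylation and displacement of poly(A)-binding protein. But to explain your result, it would have to erase a fourfold Argonaute effect while leaving a fourfold GW182 effect on the very same RNA. Since Argonaute represses mainly through GW182, that is unlikely. The different reporters do mean that matching fold changes need not reflect equal potency or the same mechanism in both hosts.

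I also considered whether the Argonaute fusion is simply defective, but it works in HeLa cells and is present on your oocyte blot. What differs is the company it finds after synthesis. It binds GW182 best when loaded with a small RNA, and it needs enough endogenous GW182 to bind. Either could be limiting in an oocyte, whereas the tethered effector domain bypasses both steps.

I would conclude that the GW182 effector domain represses in oocytes without a poly(A) tail, most likely at the level of translation, while tethered Argonaute 2 does not under these conditions. The downstream machinery therefore works, and the likeliest gap is Argonaute's recruitment of GW182, though these data don't establish why. Oocytes look useful for studying the effector domain but cannot be assumed to reproduce the whole pathway. I would next co-express full-length GW182 without lambda-N and see whether it restores repression by tethered Argonaute 2.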